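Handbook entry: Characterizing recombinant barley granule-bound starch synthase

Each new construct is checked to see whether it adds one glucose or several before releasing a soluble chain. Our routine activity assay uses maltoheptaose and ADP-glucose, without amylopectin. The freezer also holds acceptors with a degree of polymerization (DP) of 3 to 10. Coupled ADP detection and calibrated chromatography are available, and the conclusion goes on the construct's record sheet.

A verdict from maltoheptaose alone could mistake fast re-extension for processivity. This enzyme looks distributive on short chains, accumulates DP7, and is roughly three times as active on DP8, where it appears to become processive.

1. Measure initial rates on DP3 to DP10 at equal, subsaturating molarity. These locate the jump and supply relative rates, k.
2. Run DP9 and DP3 separately, each at 5 mM with 7.5 mM ADP-glucose. This choice matters most, because DP9 starts beyond the boundary and DP3 reveals it.
3. Sample from a few percent conversion until the donor runs out. Later samples can be scrambled by the reverse reaction.
4. Simulate molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), which shows what rates alone explain. Hold k constant beyond DP10, then vary it.
5. Compare both reactions with the simulation at equal glucose incorporation. An excess early tail suggests processivity.
6. Extrapolate the fraction of DP9's products with multiple additions to zero conversion. A positive intercept supports processivity, because rebinding vanishes there.

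Record a conclusion for each length, noting that profiles give only indirect evidence of chain retention.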